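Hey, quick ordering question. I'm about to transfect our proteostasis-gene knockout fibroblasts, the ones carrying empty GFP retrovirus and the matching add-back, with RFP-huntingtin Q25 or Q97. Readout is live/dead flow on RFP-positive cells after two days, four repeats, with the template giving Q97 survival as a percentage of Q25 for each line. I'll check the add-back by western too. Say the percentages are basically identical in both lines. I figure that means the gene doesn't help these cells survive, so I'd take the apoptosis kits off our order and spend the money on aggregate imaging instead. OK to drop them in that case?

The decision depends on what identical percentages can exclude. A failed add-back would make the lines look alike, but the western largely covers that. Retroviral infection and GFP could burden the cells, but matched vectors should share that burden. Two days might be too short for Q97 to kill, though that would be evident from percentages near 100.

The denominator is more troublesome. The template treats Q25 as harmless, yet those cells have endured transfection and are making large amounts of a foreign fusion protein. That is a load on folding and degradation even without an expanded repeat, and a proteostasis knockout is just the sort of cell that might die from it. If the gene protects against this shared stress, dividing by Q25 removes the benefit.

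Suppose, for illustration, that knockout survival is 40 percent with Q25 and 20 percent with Q97, while the add-back gives 80 and 40 percent. The template reports 50 percent for both, although restoring the gene doubles survival. Four repeats would only make that misleading agreement more precise. Equal ratios therefore suggest no protection against the extra toxicity of the expansion, while leaving general protection open. Such masking is a plausible risk rather than a certainty, and checking it costs nothing because the numbers will already be in the flow files.

The kits should not be dropped on the template percentages alone. First compare the raw live fractions of RFP-positive cells between lines, separately for Q25 and Q97 and paired by repeat. If those also match, moving the money to aggregate imaging is reasonable. If the add-back survives better with both constructs, keep the kits, because there is a survival effect to explain.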